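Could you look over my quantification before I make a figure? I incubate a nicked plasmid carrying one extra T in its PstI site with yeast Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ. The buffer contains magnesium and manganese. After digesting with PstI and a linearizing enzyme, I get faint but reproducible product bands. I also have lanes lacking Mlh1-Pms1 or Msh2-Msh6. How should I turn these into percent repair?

You need another tube first, because some of those bands may be unrepaired DNA. PstI nicks the strand without the extra T. If Mlh1-Pms1 has cut the opposite strand within about five nucleotides of the mispair, the plasmid usually breaks into repair-sized pieces. Both of your omissions prevent that incision, so neither reveals the problem.

1. Repeat the experiment with a tube lacking only polymerase δ. Keep Msh2-Msh6, every other protein, the nucleotides and both metals.
2. Digest as before and calculate 100 × fragments / (fragments + full-length linear DNA).
3. Subtract the polymerase-free percentage from the complete one, and show both. The difference is approximate, since polymerase may truly repair some molecules counted as background.
4. Confirm once that endonuclease-dead Mlh1-Pms1 removes the polymerase-free signal.

Do not subtract your lane lacking Msh2-Msh6. That complex can restrain strand displacement by polymerase δ, which also restores the site, so removing it can inflate background. Test mispair dependence with Msh2-Msh6(F337A), which binds mispairs poorly but still restrains displacement. Mispair-dependent repair should vanish.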